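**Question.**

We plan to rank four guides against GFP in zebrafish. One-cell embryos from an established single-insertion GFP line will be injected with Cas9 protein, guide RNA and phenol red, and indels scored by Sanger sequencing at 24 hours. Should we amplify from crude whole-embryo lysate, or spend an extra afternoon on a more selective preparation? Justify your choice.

**Model answer.** A foreign target measured in total DNA invites the question of whether every copy could have been edited. Copies beyond an enzyme's reach drag the average towards zero. This probably happens with injected plasmid, much of which appears to remain unedited in the cytoplasm, and it is why plasmid assays call for isolated nuclei and a doubled Cas9 dose.

Such dilution needs target DNA outside the nucleus. These embryos inherit GFP on a chromosome and receive no DNA by injection, so there is none.

Use the crude lysate. Inject each guide at the same ordinary genomic dose, digest whole embryos with proteinase K, heat-inactivate, amplify GFP, and rank the guides against an uninjected sibling trace.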